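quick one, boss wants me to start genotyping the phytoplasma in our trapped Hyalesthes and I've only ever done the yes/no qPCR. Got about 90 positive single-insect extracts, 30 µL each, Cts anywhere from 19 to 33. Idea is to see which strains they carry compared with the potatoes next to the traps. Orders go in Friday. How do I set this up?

Use nested PCR and Sanger sequencing of stamp, which resolves strains well, then add tuf to distinguish nettle and bindweed types and tuf-d.

1. For Friday, order StampF/StampR0 and StampF1/StampR1 (Fabre and colleagues, 2011), fTuf1/rTuf1 and fTufAY/rTufAY, backup tuf primers fusAF1, fusAF2 and tufBR1, hot-start Taq mix, filter tips, and cleanup and sequencing for insects and potatoes.
2. Freeze 15 µL of each extract as a reserve.
3. Pilot stamp on eight extracts spanning your Cts. Those above 30 may be patchy.
4. Use 2 µL DNA in 25 µL with 0.4 µM primers, running 35 cycles at the published temperatures. Transfer 1 µL of a 1:30 dilution into round two, and look for a single band of roughly 550 to 600 bp.
5. Carry a positive control and several water blanks through both rounds. Open products away from your PCR and qPCR setup area, because carryover creates false strain matches.
6. Sequence both directions and compare with published stamp variants. Repeat new variants and double peaks from the extract.
7. Type qPCR-positive potatoes from each trap site identically, in separate runs.

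Retry weak failures with 4 µL DNA, and low-Ct failures at 1:10. If stamp works but tuf fails, try fusAF1/tufBR1 then fusAF2/tufBR1. This often rescues tuf in beets, but insects and potatoes may differ, so test a few first. If nearly everything shares one stamp type, add vmp1 for more resolution. Matching strains support Hyalesthes as the source, though they don't prove transmission.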